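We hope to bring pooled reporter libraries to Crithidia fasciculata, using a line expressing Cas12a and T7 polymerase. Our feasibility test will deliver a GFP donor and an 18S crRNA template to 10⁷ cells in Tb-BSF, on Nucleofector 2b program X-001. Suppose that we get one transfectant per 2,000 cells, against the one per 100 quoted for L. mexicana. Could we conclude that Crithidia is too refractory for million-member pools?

Before assigning a difference to the organism, check whether the two numbers come from the same method. When subject and procedure change together, the whole gap tends to be credited to the subject, simply because that was the change of interest.

Here the delivery conditions differ as well as the species. L. mexicana itself gives only about one per 1,400–2,000 cells in Tb-BSF. Your supposed result would put the two organisms about level, and you might abandon a workable project.

The quoted rate, one per 70–100, comes from Cas12a cutting combined with the Lonza Basic Parasite Nucleofector kit, which adds roughly 20-fold on the same instrument and program. Trypanosoma brucei can reach similar rates, but efficiency varies between species and the kit's advantage is unexplained. A gain in Crithidia is therefore only a suspicion.

To settle it, split one culture between your planned conditions and the complete kit method. For the latter, put 10⁸ cells in 100 µL of kit reagent, add 10 µg each of linearized donor and crRNA template in 20 µL, and pulse in the kit's cuvette. Count both by limiting dilution before appreciable growth. If the benefit carries over, each dense cuvette should supply about a million transfectants, and you can size your pools from the measured rate.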